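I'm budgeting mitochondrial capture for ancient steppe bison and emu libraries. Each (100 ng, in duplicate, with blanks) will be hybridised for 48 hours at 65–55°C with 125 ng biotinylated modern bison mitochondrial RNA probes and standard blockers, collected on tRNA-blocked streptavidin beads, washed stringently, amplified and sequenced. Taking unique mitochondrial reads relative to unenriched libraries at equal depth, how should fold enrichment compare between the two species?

If I imagine getting this comparison wrong despite clean blanks and matching duplicates, I first suspect that the procedure favoured mitochondrial DNA without probe pairing, which blanks couldn't reveal. But both mitochondrial and nuclear DNA are now short fragments with identical adapters. Length or GC bias might shift their ratio slightly, but blocked, stringently washed beads have no plausible way to favour one tenfold. I'd attribute substantial emu enrichment to hybridisation. Bird and mammal mitogenomes differ by roughly 25–30% overall, but conserved stretches, especially in the rRNA genes, should pair during a long incubation ending at 55°C.

My other suspect is library complexity. If the bison library held very few mitochondrial molecules, unique reads would plateau in both duplicates and understate its enrichment. That would need severe saturation to reverse the ranking, given the much better probe match, and comparing duplication rates at a lower shared depth would expose it.

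I therefore expect both to enrich, with bison clearly higher, by a rough estimate of severalfold to tenfold or more. Bison coverage should be fairly even, while emu reads will cluster in conserved regions. I'd budget more sequencing for emu, and bird probes if I needed its complete mitogenome.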